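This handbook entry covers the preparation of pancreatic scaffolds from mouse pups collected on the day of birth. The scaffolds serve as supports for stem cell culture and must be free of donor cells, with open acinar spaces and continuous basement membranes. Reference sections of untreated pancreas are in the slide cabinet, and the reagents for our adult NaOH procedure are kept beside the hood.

Most people would simply shorten the adult procedure, but newborn matrix can still collapse once its cells are gone.

1. First agitate intact tissue in fresh 5 mM EDC (0.1 M MES, pH 4.7) for 5 minutes at room temperature. This carbodiimide crosslinks the matrix while cells still support it.
2. Remove cells with acetone (2 hours), 10 mM NaOH (until transparent) and DNase, rinsing before and after each. Wash for three days to clear residues.
3. Check cell loss and compare laminin outlines with the reference sections, because evidence for preservation is only qualitative.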